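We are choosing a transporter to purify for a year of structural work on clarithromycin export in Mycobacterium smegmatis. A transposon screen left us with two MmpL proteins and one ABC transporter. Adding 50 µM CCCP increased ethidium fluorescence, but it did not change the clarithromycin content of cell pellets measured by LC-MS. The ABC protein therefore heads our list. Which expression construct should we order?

The choice depends on what sets the pellet signal. In a simple model, drug enters at rate P × Cout and leaves at rate (P + k) × Cin, where P represents permeability and k represents pumping. At steady state,

Cin/Cout = P/(P + k).

CCCP reveals a pump only if it lowers k enough for that substrate under those conditions. Ethidium has its own k, and dye assays often use fewer cells for less time. Its response therefore cannot guarantee that clarithromycin pumping stopped. Your result means no detectable CCCP effect, and both MmpL proteins remain candidates.

Removing the responsible protein lowers k directly, but might also raise P by damaging the envelope. Fixation separates these effects because it stops pumping while preserving gross defects. The procedure follows from that.

1. Deplete each candidate by inducible CRISPRi for 18–24 hours and confirm sensitization. Include a non-targeting guide and same-family non-hits.
2. Fix half of each culture for one hour in paraformaldehyde, using 4% for LC-MS or 2% for ethidium. CCCP should raise ethidium only in live cells, while a known wall defect should raise it in both.
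3. Incubate with 20 µM drug for four hours and wash twice in the cold.
4. Normalize signals to an internal standard and calculate A = pellet signal/(initial medium signal × OD).
5. Calculate R = A(depleted)/A(undepleted) across biological replicates, separately for live and fixed cells, since fixation shifts the baseline. R above one only in live cells suggests efflux. A rise in both suggests permeability, without excluding additional efflux.
6. Check that calcein AM accumulation is unchanged.
7. Restore a guide-resistant gene with its operon partner, alongside a similarly expressed inactive mutant. Only active protein should lower accumulation.

Order the construct that passes, remembering that direct transport remains unproven. Redundant pumps can mask a knockdown, and failed controls or metabolism-dependent uptake or breakdown undermine the fixed comparison. Evidence for misleading CCCP nulls covers only one drug, pump and species, so let your own measurements decide.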